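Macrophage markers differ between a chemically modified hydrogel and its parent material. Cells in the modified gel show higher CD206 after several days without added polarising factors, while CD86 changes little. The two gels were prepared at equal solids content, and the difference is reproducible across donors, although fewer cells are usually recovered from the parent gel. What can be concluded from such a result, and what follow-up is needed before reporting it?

You can conclude that cells recovered from the modified gel reproducibly express more CD206. That doesn't yet show that the chemistry is responsible or that the cells are anti-inflammatory, since CD206 also rises with ordinary maturation and CD86 is a weak discriminator.

There are three main explanations to separate:

- Unequal survival or recovery comes first, given the lower yield from the parent gel. CD206-high cells may remain trapped there, or the modified gel may simply support survival and maturation. Compare live/dead and CD206 staining in intact gels with the released cells, measure DNA left in the residue, and use counting beads to report absolute numbers. If extraction is biased, optimise it or rely on imaging.
- The gels may differ physically, because equal solids content doesn't mean equal stiffness, porosity or protein adsorption. Measure rheology in culture medium at 37°C and test about three concentrations of each gel, chosen so that their moduli overlap. A difference that persists at matched stiffness supports a chemical effect, especially if it tracks the degree of substitution. Before crediting charge, test another group of like charge at similar substitution. On cellulose nanofibrils, for example, phosphate can induce much more CD206 than carboxylate or sulfate, though that may not hold for other polymers.
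- Modification may have added or removed contaminants. Test both gels for endotoxin with spike recovery, check pH, and expose cells on plastic to gel-conditioned medium. If the effect transfers, suspect something soluble or depleted from the medium, then wash, equilibrate and retest.

The quickest discriminating experiment is staining in place with cell counts on day 1 and at the endpoint. Also put IL-4-treated control cells through the recovery procedure, since digestion can strip surface markers.

Before reporting, I'd want paired results from four to six donors and two independent gel batches, with fluorescence intensity as well as percentage positive. Add CD163, MerTK and HLA-DR, secreted TNF, IL-1β and IL-10 normalised to cell number, and one functional test, such as the response to LPS. Until then, write that "the modified gel was associated with higher CD206 expression without added polarising factors", and give the recovery figures alongside.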